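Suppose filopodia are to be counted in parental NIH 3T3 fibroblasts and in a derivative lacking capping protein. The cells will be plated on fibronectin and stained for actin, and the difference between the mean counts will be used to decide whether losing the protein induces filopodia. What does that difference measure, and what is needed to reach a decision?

Every count comes from a cell of some genotype responding to some surface. Write K(s) and P(s) for the knockout and parental means on surface s. The experiment measures

E(s) = K(s) − P(s).

Treating E(fibronectin) as the general effect of the deletion assumes that the surface's contribution cancels in the subtraction. Here it does not. The knockouts form numerous filopodia on bare glass or poly-L-lysine, but surplus stress fibers and focal adhesions on fibronectin. Thus E(fibronectin) can be near zero while E(glass) is large, and replication on fibronectin cannot recover the missing term.

It follows that both genotypes must also be counted on a weakly adhesive surface. Equal serum and plating time isolate the surface's effect, gentle fixation retains loose knockouts, and filming outgrowth distinguishes filopodia from retraction fibers.

Then E(glass) > E(fibronectin) shows masking, without identifying a mechanism. If both are near zero, measure E(poly-L-lysine), since glass adsorbs matrix proteins, and limit any negative to those surfaces. If any E(s) is clearly positive, conclude that the deletion induces filopodia on s.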